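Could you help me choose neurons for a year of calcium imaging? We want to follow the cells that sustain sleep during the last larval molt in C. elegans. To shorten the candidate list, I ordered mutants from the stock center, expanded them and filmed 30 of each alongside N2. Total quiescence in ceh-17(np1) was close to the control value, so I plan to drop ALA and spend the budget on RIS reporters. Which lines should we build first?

Your ceh-17(np1) worms went straight from the stock center to the camera. That strain also carries the X-linked nonsense allele fln-2(ot611), and its background conceals a sleep deficit. After outcrossing, the mutant has shorter sleep bouts and longer motion bouts within a lethargus of normal length. Your reason for dropping ALA therefore does not hold, and filming more of the stock would only make a misleading total more precise.

Settle this before committing the budget.

1. Genotype fln-2 by sequencing or allele-specific PCR in all your strains, including N2 and the males you will cross.
2. Backcross to verified wild type, keeping a line that is homozygous for np1 and has lost ot611. This step matters most.
3. Film that line, the original stock and N2 together, taking an image every two seconds.
4. Subtract successive images and score changes below 1% of body size as quiescent. Validate the cutoff with paralyzed worms and awake larvae. Still runs exceeding six seconds are sleep bouts, and the rest are motion bouts.
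5. Report the proportion of quiescent frames per ten minutes, lethargus length, bout durations and transitions. Check locomotion outside lethargus too.
6. Regress each sleep bout's duration on the preceding motion bout's duration, including a genotype interaction and accounting for repeated bouts per worm. Wild type sleeps longer after prolonged movement. Expect that relationship to be impaired in both mutant lines, so try this on your existing videos now.

A deficit that emerges after crossing points to a modifier, although fln-2 remains only a candidate until it is reintroduced alone. Rescue would help tie the deficit to ceh-17.

Meanwhile, start the RIS reporter and keep an ALA reporter in the budget. Include an ALA-specific ablation or activation line, because ceh-17 is also expressed in SIA neurons.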